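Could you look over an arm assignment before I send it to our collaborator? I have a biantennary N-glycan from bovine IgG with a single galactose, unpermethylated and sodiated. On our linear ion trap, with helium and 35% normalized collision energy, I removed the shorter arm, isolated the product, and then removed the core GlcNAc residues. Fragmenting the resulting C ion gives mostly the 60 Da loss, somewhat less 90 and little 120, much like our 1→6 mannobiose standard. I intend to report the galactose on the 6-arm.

Your comparison with mannobiose is appropriate, and you can go ahead.

An unbranched reference becomes misleading when the last step in making the ion strips the 3-arm from the 3,6-branched mannose. That moves the 1→6 losses of 60, 90 and 120 Da to about 4:6:1, which can be mistaken for 1→3 or a mixture. You took the shorter arm off first and the core off last, so that effect does not apply to your ion.

Read the three intensities and scale them so that the 60 Da loss equals 5. The ordinary 1→6 pattern puts the 90 Da loss at 3.5±1 and the 120 Da loss at 1±0.5. Your description fits this, and it agrees with a standard on your own instrument. A 1→3 linkage would look very different, with the 90 Da loss at least five times either of the others.

Report the galactose on the 6-arm, and include both spectra, the collision energy and the order of cleavages. No correction is needed. Present it as the main isomer, since these tolerances cannot rule out a little of the other.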